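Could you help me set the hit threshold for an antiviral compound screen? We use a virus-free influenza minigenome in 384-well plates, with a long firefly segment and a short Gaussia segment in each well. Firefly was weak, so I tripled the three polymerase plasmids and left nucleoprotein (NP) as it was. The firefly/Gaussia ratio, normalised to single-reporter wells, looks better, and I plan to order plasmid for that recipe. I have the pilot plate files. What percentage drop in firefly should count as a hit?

First check that your recipe gives more firefly light, because the threshold depends on that signal. Extra polymerase without NP can lower output, especially from the longer segment, while the normalised ratio rises because firefly alone has fallen. Compare baseline, extra NP, extra polymerase and both together at constant total DNA, running the reporters separately and together. Expect rescue from raising both, but confirm it, since the evidence comes from one system. Choose a recipe that raises raw firefly in the two-reporter wells, then set your threshold from its vehicle-well variability and background.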